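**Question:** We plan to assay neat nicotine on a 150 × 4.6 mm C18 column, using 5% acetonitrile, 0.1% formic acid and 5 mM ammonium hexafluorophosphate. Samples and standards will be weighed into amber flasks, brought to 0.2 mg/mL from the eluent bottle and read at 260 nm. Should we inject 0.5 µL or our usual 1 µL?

**Best answer:** Your retention depends on a sparse supply of counterion. Such methods can give misshapen, changeable peaks when even a very small slug of a different solvent enters the column. The mechanism is unknown, but nicotine at 5 mM salt can do this with just 1 µL of methanol, and halving the injection is a remedy there.

That problem requires a mismatch between sample solvent and eluent, however. You are filling your flasks from the eluent bottle, so each injection carries the same salt, acid and acetonitrile as the liquid around it. There is no methanol plug to shrink, and halving the volume would cost you half your signal. Inject your usual 1 µL.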